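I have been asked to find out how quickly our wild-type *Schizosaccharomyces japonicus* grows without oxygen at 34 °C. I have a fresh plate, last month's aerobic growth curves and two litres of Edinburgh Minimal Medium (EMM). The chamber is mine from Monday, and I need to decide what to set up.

I can skip sterols, since this yeast substitutes hopanoids. Nearly aerobic rates are possible in EMM at 37 °C, but laboratories get conflicting results for unexplained reasons, so I'll pilot it at 34 °C first. I'll preculture anaerobically in purged EMM to dilute lipids made in air, then reinoculate and measure. Aerobic EMM and anaerobic yeast extract with supplements (YES) should both grow, while anaerobic *S. pombe* should stall. If those controls behave and anaerobic EMM fails, I'll move to a tested alternative, either YES or buffered, supplemented yeast nitrogen base.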